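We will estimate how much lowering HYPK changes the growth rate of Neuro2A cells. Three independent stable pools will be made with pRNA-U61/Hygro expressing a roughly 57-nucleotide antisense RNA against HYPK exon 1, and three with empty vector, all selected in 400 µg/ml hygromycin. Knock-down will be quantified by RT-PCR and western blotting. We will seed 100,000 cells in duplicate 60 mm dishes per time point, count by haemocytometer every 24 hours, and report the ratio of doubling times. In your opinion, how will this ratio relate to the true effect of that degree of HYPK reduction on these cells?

The main question is whether the antisense RNA changes growth independently of HYPK, since an empty vector does not control for expressing that transcript. A 57-nucleotide RNA could pair partially with other messages, or form a duplex long enough to engage double-stranded RNA sensors. However, partial matches generally make poor antisense targets, and a single strand is not an efficient source of the small RNAs responsible for seed-based silencing. The amount of perfect duplex is also limited by the supply of HYPK transcript. To distort the answer, these effects would need to alter doubling time by an amount comparable to HYPK loss itself. That is possible, particularly if the measured difference is only a few per cent, but nothing here makes it the likely outcome.

Selection is a second consideration. If HYPK loss slows growth, cells with weaker knock-down will gradually take over a pool. This would understate the effect of a strong knock-down, but the question concerns the reduction actually achieved. Measuring HYPK at the passage used for counting largely handles this, and drift over a few days should be small. Both arms experience hygromycin, and independent pools average out integration-site effects.

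The ratio should therefore be a reasonable estimate of the true effect of the measured HYPK reduction, with no strong reason to expect substantial bias in either direction. Doubling times should come from the exponential part of the curves, after attachment and before crowding, and will reflect net growth, including any cell death. If that degree of depletion lengthens doubling time by 30%, for example, the knock-down to control ratio should be near 1.3. Rescue with an antisense-resistant HYPK construct would strengthen the attribution, but would be expected to confirm the result.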